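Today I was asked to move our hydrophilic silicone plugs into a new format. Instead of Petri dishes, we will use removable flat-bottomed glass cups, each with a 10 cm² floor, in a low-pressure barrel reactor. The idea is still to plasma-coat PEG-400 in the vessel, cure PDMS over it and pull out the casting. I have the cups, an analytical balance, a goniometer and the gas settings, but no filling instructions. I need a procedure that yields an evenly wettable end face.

Most people would pipette in just enough to cover the bottom, perhaps 150 μL, reasoning that plasma only sees the top. In these cups that makes 150 μm of liquid, and I would expect bare silicone at about 115°. The skin crumples into folds that hang roughly 20–50 μm down. They probably have to touch bottom to withstand casting, which would explain why layers over about 50 μm fail. A different vessel does not remove that need, so my target is 20–30 μm.

1. I will give each empty cup an Ar/O2 treatment to make it wettable, then label and weigh it.
2. I will add about 1 g of PEG, covering the base completely.
3. I will rack the cups mouth downward at about 35° and let them drain and degas under vacuum, initially for 60 minutes.
4. I will reweigh each one and convert the residue m, in grams, to micrometres using 10,000 × m/(1.123 × 10). The target is 22–34 mg, and I will tune the time to reach it. Small cups have proportionally more wall, so I will wipe the walls before weighing to avoid overestimating depth.
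5. I will deposit about 200 nm of ethylene plasma polymer between two argon treatments, since Ar/O2 alone would be patchy.
6. I will cast on skins that look matte throughout. Partial haze means the next cups need longer on the rack.
7. After curing, demoulding and rinsing, I will check several spots for angles of 0–20° and seek the PEG infrared bands near 2860 and 3100–3650 cm⁻¹.

Floor contact has been inferred rather than seen, and I cannot assume the exact limit carries over to this equipment. My first run will therefore include several depths, beginning just under 20 μm. If a plug repels water, I will look up its cup's weight before touching the reactor controls.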